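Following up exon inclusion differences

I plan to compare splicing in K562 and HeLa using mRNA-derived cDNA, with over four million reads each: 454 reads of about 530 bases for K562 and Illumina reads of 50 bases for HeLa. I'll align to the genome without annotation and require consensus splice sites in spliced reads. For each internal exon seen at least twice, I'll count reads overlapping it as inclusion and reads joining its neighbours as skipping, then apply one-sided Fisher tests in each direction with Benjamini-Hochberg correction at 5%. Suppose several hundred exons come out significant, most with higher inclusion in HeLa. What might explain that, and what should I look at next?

The direction of the excess is a useful clue. Comparing inclusion and skipping counts with Fisher's test suits libraries with the same read length and aligner, because unequal chances of detecting the two isoforms then cancel between samples. Your libraries lack that property, and platform is completely confounded with cell line.

An inclusion read only has to overlap the exon, whereas a skipping read must cross a junction with enough sequence on both sides to align. Take a 120-base exon and assume ten-base anchors. With 50-base reads, roughly 170 start positions support inclusion and 30 support skipping. With 530-base reads, the figures are roughly 650 and 510. An exon truly included half the time in both lines would therefore appear about 85% included in HeLa and 56% in K562. That is around a fourfold shift in odds, easily significant for well-covered exons.

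Aligning without annotation makes this worse, because short overhangs are hard to place across an unknown intron, while exon-body reads map easily. Requiring consensus splice sites removes false junctions but doesn't recover missed ones, and Benjamini-Hochberg correction cannot remove systematic bias. Homopolymer errors in 454 reads could lose some junctions too, but are probably minor beside the length effect.

Your HeLa excess is most likely an artefact of read length and junction detection, with some real differences mixed in. I would first cut the K562 reads into 50-base pieces, run them through the HeLa pipeline, and compare them with the intact K562 reads. If the pieces show higher inclusion, you have reproduced the effect without any biology. Then realign both samples at 50 bases to a shared junction set, count only junction reads, allow for inclusion having two junctions, and avoid treating pieces of one read as independent. Check survivors by RT-PCR across the flanking exons or matched sequencing. Exons more included in K562 are your best initial candidates, since they run against the bias.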